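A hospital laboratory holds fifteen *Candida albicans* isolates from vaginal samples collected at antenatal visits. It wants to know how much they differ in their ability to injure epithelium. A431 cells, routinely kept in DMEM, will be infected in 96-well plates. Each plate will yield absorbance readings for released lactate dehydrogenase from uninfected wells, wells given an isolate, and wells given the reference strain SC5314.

The usual choice is to infect in serum-free DMEM, but this suppresses the very process being compared. To see why, write each reading as A = B + kD, where B is background, D is fungal damage and k is the assay's response within its linear range.

Subtracting uninfected wells removes B, and dividing by the corrected reference removes k:

100 × (A_isolate − A_uninfected)/(A_reference − A_uninfected) = 100 × D_isolate/D_reference.

Now D depends on hyphae delivering candidalysin. DMEM leaves most vaginal isolates poorly filamented, pushing their numerators towards zero, while the unusually filamentous SC5314 sustains the denominator. No arithmetic recovers differences that never developed. Adding serum raises B and causes hyphal clumping.

It follows that the medium must support filamentation without serum, as RPMI-1640 does. Starve confluent cells overnight in RPMI, then infect in serum-free, phenol red-free RPMI at one yeast per 100 cells. Read supernatants after 24 hours at 37°C in 5% CO₂, expecting roughly 10–30% of reference damage.

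The dose is workable rather than a derived optimum, so confirm hyphae and repeatable signals with several isolates first.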